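A peak at 60–80 kilodaltons looks like albumin when plasma is separated by size. But a fatty-acid-linked oligonucleotide can stay in that peak even when albumin is absent, possibly riding on other proteins just as large. Matching the expected size doesn't establish identity.

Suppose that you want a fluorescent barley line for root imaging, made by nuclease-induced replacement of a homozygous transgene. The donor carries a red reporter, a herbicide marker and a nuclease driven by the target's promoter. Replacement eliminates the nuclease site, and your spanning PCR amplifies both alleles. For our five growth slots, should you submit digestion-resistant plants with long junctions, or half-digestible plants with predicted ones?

Choosing by expected size admits everything else of that size. Your predicted junction is like that peak: donor can recombine through the shared promoter and produce it from a random location. Half-digestible plants may also carry changes that never reach seed, leaving you without a targeted line.

We recommend the resistant plants. Support is limited, but loss of both sites probably indicates the intense early cutting behind heritable replacement, and a long junction can be a true event with one end-joined side. Allow twelve selfed offspring per plant to find replacement homozygotes, and verify both ends by blotting and long-range PCR before imaging.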